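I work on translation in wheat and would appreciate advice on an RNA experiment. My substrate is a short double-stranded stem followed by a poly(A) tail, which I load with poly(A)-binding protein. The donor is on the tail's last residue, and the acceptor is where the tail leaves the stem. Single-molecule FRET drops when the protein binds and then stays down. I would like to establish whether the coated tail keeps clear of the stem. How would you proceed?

I would first view the tail from two more places on the stem. Its end could visit the stem's opposite face, or a spot farther down, while remaining distant from your acceptor. Because transfer falls off with the sixth power of distance, a couple of nanometers can separate an unremarkable signal from an obvious spike.

1. Keep the donor, and compare your present acceptor with ones roughly four and eight base pairs into the stem, using the same imaging conditions.

2. Establish protein-free and bound levels for all three RNAs.

3. Record at ten frames per second or faster, and look through hundreds of traces. Report the proportion that fluctuate and compare how high they reach. Use the widest reproducible range for rates.

4. Check that events continue after washout, do not vary with protein concentration, and come from complexes that resist competitor RNA.

These spacings are borrowed from one DNA–protein system, and RNA helices have different geometry, so adjust them empirically. If you only need the distance between your present labels, your current construct suffices.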